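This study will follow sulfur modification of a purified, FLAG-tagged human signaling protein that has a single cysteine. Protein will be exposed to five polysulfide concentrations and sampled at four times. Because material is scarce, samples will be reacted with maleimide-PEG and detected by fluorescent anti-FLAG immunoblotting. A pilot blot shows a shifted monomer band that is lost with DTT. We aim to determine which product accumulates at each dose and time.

Primary measurement. Every dose and time will have its own unlabeled aliquot, from which we will establish whether the protein was monomeric. Maleimide-PEG labeling can split sulfur-bridged dimers into monomers bearing DTT-removable PEG. A curve of shifted monomer against dose could therefore look like rising persulfidation even if the only product were a covalent dimer.

Procedure.

1. We will treat 20 µM protein at pH 8 and 30 °C, including 0.5 mM polysulfide for 15 minutes as a reference. Controls will be protein given 1 mM DTT, protein given 5 mM CuCl₂, and a cysteine-free variant.
2. Each sample will be divided three ways, receiving no label, 2 mM maleimide-PEG, or the label followed by excess DTT.
3. The three aliquots will be run promptly in adjacent non-reducing lanes without boiling. We will image the whole blot, confirm that signals are linear, and check that the dimer transfers efficiently.
4. Crosslinking will be calculated as D/(D + M), where D and M are the dimer and monomer signals in the unlabeled lane.
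5. Selected samples will undergo intact mass analysis with and without iodoacetamide. We will allow 32 Da per sulfur and 57 Da per alkylation, giving 89 Da for a trapped persulfide. Acquisition will cover the dimer range, and MALDI monomer peaks will not overrule a dimer on the blot.

Decision rules. Where unlabeled protein is monomeric, a reversible shift will be assigned to a persulfide or longer chain. Dimer that converts to PEGylated monomer will be scored as a probable sulfur bridge. Dimer that withstands labeling but yields to DTT will be considered consistent with a disulfide, which is why the copper control cannot reveal cleavage.

Missing data and limits. Points lacking an unlabeled lane will be reported as a DTT-reversible adduct of either origin, however complete the labeling. The bridge structure and cleavage mechanism are inferred from sparse qualitative evidence, so we will compare lanes at every point.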